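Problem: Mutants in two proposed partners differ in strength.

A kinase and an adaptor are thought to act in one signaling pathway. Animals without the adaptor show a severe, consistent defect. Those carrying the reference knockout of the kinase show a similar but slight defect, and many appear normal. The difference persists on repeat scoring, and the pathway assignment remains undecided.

Check first: The reference allele may still produce active kinase. Skip this check only if it is already verified as null in this tissue and stage. Going directly to double mutants is inconclusive, since mutations in the same pathway or a parallel one can worsen a partial defect.

Remedy:

1. Inspect the lesion for intact coding sequence or spared isoforms.
2. Blot the relevant tissue against wild type and any confirmed null, checking which products the antibody recognizes. Do not substitute transcript levels.
3. If the status is uncertain, get a true null before working on another gene. Remove the coding region or disrupt an essential shared exon, and confirm protein loss even for CRISPR alleles.
4. Measure penetrance and severity in both kinase mutants, the adaptor null and wild type in one experiment. Validate with another marker and a second null or rescue.

Interpretation: If the gap closes, the old allele explains it. If it persists, test other kinases in the verified null background. Matching defects support a common pathway but do not demonstrate physical interaction.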